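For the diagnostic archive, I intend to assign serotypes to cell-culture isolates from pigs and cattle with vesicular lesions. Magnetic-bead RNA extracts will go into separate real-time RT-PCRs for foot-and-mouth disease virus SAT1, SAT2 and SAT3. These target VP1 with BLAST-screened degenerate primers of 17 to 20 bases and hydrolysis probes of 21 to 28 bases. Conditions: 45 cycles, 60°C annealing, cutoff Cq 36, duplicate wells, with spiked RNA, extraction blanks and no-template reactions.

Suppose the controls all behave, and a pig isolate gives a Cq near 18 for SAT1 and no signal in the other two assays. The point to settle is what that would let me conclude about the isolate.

Follow the virus from the lesion into your tube. In culture it replicates over hours to high copy number, and it keeps its serotype while doing so. During harvest and transfer, warmth or mild acidity may break its capsid and cost it infectivity, but short stretches of RNA remain amplifiable, and lysis buffer then stops the nucleases. A Cq near 18 shows that plenty survived.

Could that RNA belong to another vesicular virus? Vesicular stomatitis virus is a rhabdovirus with no VP1 counterpart. Swine vesicular disease virus and Senecavirus A are picornaviruses, but their capsid sequences are very distant from SAT1. At 60°C, their RNA would have to yield a template that binds both primers, correctly spaced, and a long probe between them. Degeneracy widens the match only at selected positions, and you have screened the sequences. Even from a high-titre culture, mispriming should give no probe signal or a late one, whereas yours is 18 cycles ahead of the cutoff, roughly a hundred-thousandfold or more. That explanation does not hold up, and neither does trace carry-over, given the signal strength and clean blanks.

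The virus may also have had company. A second virus could have been outgrown in culture, or could be present without matching any of your three assays. That limits claims about purity or about everything the animal carried, but it does not weaken the positive result, and nothing here suggests a mixture.

You can conclude that the isolate contains abundant foot-and-mouth disease virus RNA of serotype SAT1. I would archive it as “SAT1 by VP1 real-time RT-PCR; SAT2 and SAT3 not detected.” You would need VP1 sequencing for its lineage, and separate assays to exclude other serotypes or accompanying viruses.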